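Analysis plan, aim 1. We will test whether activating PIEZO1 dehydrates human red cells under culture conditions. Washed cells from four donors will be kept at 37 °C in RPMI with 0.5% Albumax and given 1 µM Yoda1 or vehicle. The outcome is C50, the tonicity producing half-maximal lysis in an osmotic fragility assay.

A single reading at one hour is the natural choice, but it would probably miss the effect. In this medium, dehydration takes about 6 hours to become detectable, and curves overlap for roughly the first 3. We will therefore calculate C50(treated) − C50(vehicle) for each donor at 0.5, 3, 6 and 24 hours, with negative values indicating dehydration. As a positive control, the same dose in saline containing 2 mM calcium should lower C50 within 30 minutes. Because evidence for this timing is limited, a pilot will check the onset.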